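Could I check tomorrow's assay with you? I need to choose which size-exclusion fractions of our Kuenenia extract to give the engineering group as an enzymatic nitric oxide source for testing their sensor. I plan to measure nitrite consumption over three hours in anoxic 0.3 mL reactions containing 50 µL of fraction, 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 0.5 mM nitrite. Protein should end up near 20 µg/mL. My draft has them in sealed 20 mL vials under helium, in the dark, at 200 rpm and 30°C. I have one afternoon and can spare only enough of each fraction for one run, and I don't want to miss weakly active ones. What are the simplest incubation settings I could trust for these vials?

The setting most in need of justification is the shaking. It is useful when cells must stay suspended or a gaseous substrate must enter the liquid, but here the enzyme, nitrite, reductant and mediator are all dissolved.

It may also do harm. Each reaction contains only 0.3 mL × 20 µg/mL = 6 µg of protein. Swirling that small volume around a 20 mL vial for three hours continually renews its contact with gas and glass, where dilute proteins can adsorb and unfold. With no carrier protein present, a weak fraction could appear inactive.

The best argument for shaking is that accumulated nitric oxide might inhibit the enzyme. However, 0.3 cm³ over a base of roughly 3 cm² gives a depth of 0.3/3 = 0.1 cm. The diffusion time is about depth squared over diffusivity, or 0.01 cm² ÷ 0.00002 cm²/s = 500 seconds. That is short against three hours, so nitric oxide should reach the large headspace unaided, even from a somewhat deeper drop.

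Evaporation into the dry helium is negligible, since saturating it at 30°C takes about 30 mg/L × 0.02 L = 0.6 mg of the 300 mg of water. Even heating should prevent continued distillation onto a cool cap. Oxygen could consume ascorbate and regenerate nitrite, but properly sealed, anoxic vials already address that. Darkness protects the phenazine, and shortening the incubation would sacrifice signal from weak fractions.

The best plan is to mix gently once, then leave the sealed vials upright and unshaken under helium, in the dark, in a 30°C air incubator for the full three hours. Activity should be preserved at least as well as with shaking. Confidence in that is fairly high, although damage at 200 rpm is an inferred risk for this enzyme.

The one precaution is to run matched blanks containing column buffer in place of fraction, ideally in triplicate. These use no sample and show whether a small nitrite loss exceeds chemical reduction by ascorbate and assay scatter.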